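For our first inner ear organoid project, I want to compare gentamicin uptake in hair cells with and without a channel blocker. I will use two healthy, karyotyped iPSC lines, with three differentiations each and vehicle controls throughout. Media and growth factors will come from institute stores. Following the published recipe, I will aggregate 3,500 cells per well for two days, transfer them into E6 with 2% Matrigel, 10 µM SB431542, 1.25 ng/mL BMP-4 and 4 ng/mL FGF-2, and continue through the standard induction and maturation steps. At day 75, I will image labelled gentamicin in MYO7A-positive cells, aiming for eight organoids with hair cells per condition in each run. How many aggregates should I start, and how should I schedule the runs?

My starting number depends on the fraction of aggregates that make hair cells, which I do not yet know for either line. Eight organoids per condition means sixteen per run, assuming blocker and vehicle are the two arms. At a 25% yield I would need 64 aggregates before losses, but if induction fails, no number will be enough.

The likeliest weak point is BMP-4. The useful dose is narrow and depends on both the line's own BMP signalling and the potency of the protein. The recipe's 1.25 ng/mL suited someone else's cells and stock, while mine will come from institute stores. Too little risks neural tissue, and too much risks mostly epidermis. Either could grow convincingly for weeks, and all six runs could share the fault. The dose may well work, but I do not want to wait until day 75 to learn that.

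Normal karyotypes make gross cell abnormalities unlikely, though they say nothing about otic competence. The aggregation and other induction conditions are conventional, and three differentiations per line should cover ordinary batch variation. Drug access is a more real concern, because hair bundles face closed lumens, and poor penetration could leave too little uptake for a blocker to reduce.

The best dose in a short series may still be far too low, so I need to ask what range covers an unknown stock. Nothing in the recipe tells me. It has been found experimentally that preparations can need anything from 1.25 to about 20 ng/mL, and that good induction tends to give a day 3 outer epithelium about 36 µm thick. The range is poorly documented and findings vary between laboratories, so both need checking here.

I will set aside one lot and test zero plus twofold steps from 0.625 to 20 ng/mL, using 24 aggregates per dose per line. I will pick the dose nearest that thickness and confirm otic vesicles by staining around day 21.

Only then will I start 96 aggregates per line in weeks 5, 7 and 9, totalling 576, which allows a guessed 25% yield after losing a third. Imaging will come around weeks 16, 18 and 20, with vesicles cut open in both arms for drug access.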